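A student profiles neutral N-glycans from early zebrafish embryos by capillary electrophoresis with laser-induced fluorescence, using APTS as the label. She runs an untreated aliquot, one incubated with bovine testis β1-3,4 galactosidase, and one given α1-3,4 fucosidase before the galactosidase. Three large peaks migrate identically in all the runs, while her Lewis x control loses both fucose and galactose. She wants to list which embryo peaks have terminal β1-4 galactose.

**1. Can she list the three peaks as negative?**

No. Zebrafish antennae may end in galactose joined β1-4 to galactose, which the bovine enzyme leaves intact, whatever instrument reads the digest.

**2. Don't the fucosidase step and the control settle it?**

They do not. The extra galactose also blocks fucose removal, and her control has no such cap.

**3. What should she do?**

She should record "resistant, unresolved," look for surplus hexose by mass spectrometry, and establish the linkage by structural analysis or a β1-4-specific galactosidase proven to cleave a known capped glycan.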